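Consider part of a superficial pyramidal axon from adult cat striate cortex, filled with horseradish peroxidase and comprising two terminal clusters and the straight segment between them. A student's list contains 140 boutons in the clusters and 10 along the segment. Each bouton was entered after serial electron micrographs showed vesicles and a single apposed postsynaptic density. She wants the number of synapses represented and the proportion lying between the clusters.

Begin with how an entry reaches such a list. A filled axon can bulge where it holds a presynaptic terminal, but also where it holds only mitochondria. Let each entry contribute one if it forms a synapse and zero otherwise. Summing over N entries gives S = N × p, where p is the synaptic fraction. Since p can differ along an axon, each compartment gets its own term:

S = N(cluster) × p(cluster) + N(link) × p(link).

When entries are chosen by light microscopy alone, both kinds of bulge get in. For this cell type, p is then close to 1 in clusters but only about 0.55 on links, and an unadjusted count nearly doubles the linking synapses.

Here, however, admission required vesicles and one postsynaptic density. Purely mitochondrial swellings never reached the list, so both fractions equal 1 by construction. The expression reduces to ordinary addition: S = 140 + 10 = 150. The proportion between clusters is 10/150, or about 7%. She should report these figures directly, since multiplying by 0.55 would discard synapses she has already seen.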